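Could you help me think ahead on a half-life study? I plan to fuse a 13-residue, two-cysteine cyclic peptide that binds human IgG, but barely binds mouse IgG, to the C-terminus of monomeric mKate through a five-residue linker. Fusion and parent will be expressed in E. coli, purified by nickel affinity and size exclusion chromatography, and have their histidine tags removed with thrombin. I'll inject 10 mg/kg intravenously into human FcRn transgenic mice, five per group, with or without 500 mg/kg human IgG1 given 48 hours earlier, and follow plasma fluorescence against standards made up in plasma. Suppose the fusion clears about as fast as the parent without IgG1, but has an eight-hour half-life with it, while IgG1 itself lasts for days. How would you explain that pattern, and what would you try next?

At roughly 28 kDa, mKate is filtered quickly by the kidney, whereas a complex with IgG is too large to pass. The fusion dose is about 0.35 µmol/kg against 3.3 µmol/kg of IgG1, so the carrier should remain in excess even after 48 hours of distribution and loss.

The two cysteines could produce dimers or aggregates that persist through size alone. However, these would have to make up much of the dose, and they would also alter clearance without human IgG1. Size exclusion and the matching clearance of fusion and parent in that arm dispose of this explanation.

The gap between eight hours and several days arises because a reversibly bound passenger has exits that its carrier lacks. Any free fusion can be filtered. If the free protein has a half-life of roughly ten minutes, a free fraction of about 2% would give eight hours. With IgG1 at a few tens of micromolar, that requires a dissociation constant approaching 1 µM, so an affinity in the tens of nanomolar would point to additional losses. Fusion released in endosomes would largely go to lysosomes while IgG is recycled. Peptides of this type also bind the CH2–CH3 junction, overlapping the FcRn site, so occupied IgG may be rescued less efficiently. Since most IgG carries no fusion, its bulk half-life would barely reveal this.

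The pattern therefore indicates half-life extension through binding to human IgG1, limited by dissociation and probably by incomplete FcRn rescue. The next step is to measure the fusion's affinity and off-rate at pH 7.4 and 6.0, and its competition with FcRn at pH 6.0. Weak or acid-sensitive binding would call for a tighter, pH-stable peptide. If binding is already tight at both pH values, a ligand for a site away from the FcRn interface is the better bet.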